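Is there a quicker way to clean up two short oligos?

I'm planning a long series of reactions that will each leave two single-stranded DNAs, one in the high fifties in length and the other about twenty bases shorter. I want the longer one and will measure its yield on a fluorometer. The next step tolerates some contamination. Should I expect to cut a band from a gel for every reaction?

The shorter an oligo is, the more isopropanol it needs to bind SPRI beads at a fixed PEG concentration. The dependence is steep enough to separate your pair, although the normal bead protocol won't resolve anything below 100 nt.

With 7.5% PEG, a 58-mer is half recovered at around 39% isopropanol and a 37-mer at around 48%. Aim between those. To 50 µl of sample, add 87 µl of beads suspended in 20% PEG and 95 µl of neat isopropanol, then bind, wash and elute. That is 41%, where you can expect about 80% of the long strand and 10% of the short. Mixtures behave roughly like the individual oligos.

Dropping to 38% gives cleaner material but loses about a third of your product. Going to 44% keeps virtually all of it, with noticeable contamination.

Those numbers are for 100 ng in water on SPRIselect, and yours could differ. Try each oligo alone at all three settings with your own buffer and beads, reading input and eluate. If one is clean enough, forget the gels.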